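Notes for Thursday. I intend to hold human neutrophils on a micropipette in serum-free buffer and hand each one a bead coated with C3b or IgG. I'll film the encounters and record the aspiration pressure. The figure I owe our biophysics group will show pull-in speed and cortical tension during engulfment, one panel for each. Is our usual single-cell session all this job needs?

I would need more if I were claiming equal uptake efficiency. These coatings can look alike by pipette even though, in suspension, a larger share of bound C3b beads stays outside. That question calls for comparing mean cell fluorescence with and without an external quencher.

But my two panels show speed and tension during engulfment. Both are mechanical quantities that the pipette measures directly, however often bound beads get inside. I'll run the usual session, track the beads, calculate tension and label the figure as engulfment mechanics.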